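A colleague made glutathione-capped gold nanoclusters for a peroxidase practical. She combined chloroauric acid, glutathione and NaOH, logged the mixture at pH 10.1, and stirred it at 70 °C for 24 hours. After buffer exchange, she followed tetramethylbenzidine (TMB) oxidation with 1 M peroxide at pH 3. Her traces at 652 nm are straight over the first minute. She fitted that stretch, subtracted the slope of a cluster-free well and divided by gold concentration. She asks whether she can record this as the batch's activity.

The first thing to review in such a preparation is the pH at which the clusters formed. Chloroauric acid and glutathione left to themselves sit near pH 2, and heating them there gives a catalyst with something like a thirtieth of the activity available from alkaline growth. Mass and ligand measurements do not expose that shortfall, so it can pass unnoticed when someone borrows a recipe meant for luminescence.

Her log shows pH 10.1 before the heat went on. These clusters were therefore grown under the favourable conditions, and there is no reason to remake them or add more base.

The measurement is also sound. An acidic assay is appropriate even for clusters made in base, because TMB oxidation slows toward neutrality. Her fit covers the early linear region, her blank accounts for colour formed without catalyst, and dividing by gold allows comparison with later batches under the same conditions.

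She should record the value as calculated, together with the assay temperature and reagent concentrations, and use the batch for the practical.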